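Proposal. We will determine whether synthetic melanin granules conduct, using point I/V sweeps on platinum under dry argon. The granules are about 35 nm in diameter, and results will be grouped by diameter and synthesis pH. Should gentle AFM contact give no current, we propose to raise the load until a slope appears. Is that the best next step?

Review. This contingency squeezes the electrodes together while the records retain the specimen's original size. Adjusting until a signal appears can then select precisely the conditions that generate a false one.

A granule logged as 35 nm might leave the tip only 10 nm above the platinum. On mineral particles, leakage can resemble conduction up to about 20 nm, far outside tunnelling range, so I suspect that compressed melanin could look conductive regardless. The effect is unexplained and inconsistent between labs, and needs a local check.

Before raising the load, record the true gap, z(tip in contact) − z(substrate), for every sweep. Measure vaterite and gold references across those gaps, with the same substrate, tip type and settings, including each load. Find the height above which only gold retains a slope, and attribute current to melanin only while the tip stays above it.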